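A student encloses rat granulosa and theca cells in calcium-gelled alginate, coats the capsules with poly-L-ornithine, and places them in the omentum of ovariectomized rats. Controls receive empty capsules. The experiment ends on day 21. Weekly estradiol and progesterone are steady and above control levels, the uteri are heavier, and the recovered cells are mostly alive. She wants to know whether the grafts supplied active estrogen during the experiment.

**1. When can healthy-looking grafts of this kind mislead?**

From about day 40-60, estradiol can fall despite steady progesterone, suppressed FSH and LH, intact capsules, living cells and little fibrosis. An isolated fall points to the gel, possibly its calcification, ahead of luteinization, because gelling with strontium may prevent both the deposits and the fall. That evidence is thin, and labs differ for unknown reasons: coated omental capsules can fade, while uncoated subcutaneous beads can last 12 weeks. Longer experiments need their own weekly estradiol checks through day 90.

**2. Does that concern affect her result?**

It does not. Her experiment ended on day 21, roughly three weeks before such a decline would begin, and she measured estradiol throughout the period of interest. She needs no strontium group.

**3. How should she analyze and report it?**

She should average each rat's estradiol readings, then compare those averages and uterine weights between groups, giving confidence intervals. Clear increases in both support the usual conclusion that the grafts supplied active estrogen over those three weeks.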